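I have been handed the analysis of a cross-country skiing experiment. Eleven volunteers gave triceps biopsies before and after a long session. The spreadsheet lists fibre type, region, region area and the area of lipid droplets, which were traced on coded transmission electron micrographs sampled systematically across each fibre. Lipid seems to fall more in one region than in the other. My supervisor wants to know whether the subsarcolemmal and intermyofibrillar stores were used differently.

The usual approach is to compare the loss in each region and read the difference as biology, and its weakness is that a stain can create that difference. Oil Red O favours the fibre edge and can hide central depletion. If these were Oil Red O images, I would want BODIPY 493/503 or electron microscopy before believing the pattern.

But these droplets were traced on electron micrographs. They were identified by their structure, with no dye fluorescence to threshold, so that source of distortion is absent. I have no reason to request restaining, and I can use the measurements as they stand.

I will calculate 100 × droplet area / region area for each compartment, then average by volunteer, fibre type and time point. Next I will test the region-by-time interaction, with volunteers as the replicates. I will show both absolute and percentage losses, since the compartments may start at different levels, and add confidence intervals. If the interaction supports a difference, I will tell my supervisor that the two stores were depleted differently during this session.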